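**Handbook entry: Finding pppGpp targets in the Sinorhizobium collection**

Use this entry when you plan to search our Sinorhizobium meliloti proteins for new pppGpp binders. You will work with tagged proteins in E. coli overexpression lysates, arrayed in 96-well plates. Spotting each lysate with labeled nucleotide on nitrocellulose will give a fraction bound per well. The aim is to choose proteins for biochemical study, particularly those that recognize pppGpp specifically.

1. Portion out lysate for two complete screens. Testing specificity only on initial hits is insufficient, because a real target can barely miss without competitor yet rank near the top with GTP.
2. Add about 0.2 nM ³²P-pppGpp to both sets and 100 µM unlabeled GTP to one. GTP probably lowers background binding, although variation between runs has not been excluded as the source of the gain.
3. Convert each fraction bound to a Z-score by subtracting its plate's mean and dividing by its plate's standard deviation. Treat the conditions separately, since their distributions can differ.
4. Keep wells above 2.5 in either screen. Many hits are lost with GTP, and insisting on agreement would discard each screen's unique finds.
5. Mark hits found with GTP as possibly selective, and those lost as possibly binding GTP too. These labels are provisional because cellular GTP is much higher.
6. Budget without assuming extra targets, since the improvement is known only for PurR from another library. Purify candidates from both lists and accept those confirmed by binding curves.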